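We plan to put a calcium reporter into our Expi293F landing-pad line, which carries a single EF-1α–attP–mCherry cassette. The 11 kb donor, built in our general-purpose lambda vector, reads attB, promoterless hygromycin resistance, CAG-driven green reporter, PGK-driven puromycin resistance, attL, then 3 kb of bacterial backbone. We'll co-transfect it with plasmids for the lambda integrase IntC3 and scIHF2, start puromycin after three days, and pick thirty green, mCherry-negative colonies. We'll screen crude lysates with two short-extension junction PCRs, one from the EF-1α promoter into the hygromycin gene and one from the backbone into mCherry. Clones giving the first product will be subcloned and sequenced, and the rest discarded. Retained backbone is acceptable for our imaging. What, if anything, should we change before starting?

Your intended event joins donor attB to genomic attP, placing hygromycin resistance behind EF-1α and the backbone next to mCherry. Both PCRs suit that arrangement. However, green fluorescence and puromycin resistance have their own promoters, so the colonies you pick need not all share it.

Random integrants should mostly stay red, so your colour screen deals with them. Leftover plasmid should dilute out as colonies grow, and cannot ordinarily give a product spanning the landing pad junction. Crude lysates are generally adequate for short amplicons.

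The donor's attL matters more. IntC3 has relaxed requirements compared with wild-type integrase, so I would not assume that site is inert. If it recombines with attP, the circle opens at a different point, giving EF-1α, backbone, attB, hygromycin resistance, reporter, puromycin resistance and finally mCherry. Those cells would also be green, resistant and mCherry-negative, with an intact reporter at the right locus.

Your first PCR would then have an extra 3 kb to cross and would probably fail, while the second would fail because the backbone no longer adjoins mCherry. A discarded clone could thus differ from a keeper mainly in where its backbone sits, and you can tolerate backbone. Hygromycin selection would probably kill these usable clones too.

The two donor sites might also recombine with each other. If they are directly repeated, that removes the backbone, but the integrated cassette should still pass your first PCR, so nothing is lost.

I would keep the donor and selection, and change the discard rule. Add one pair of short junction PCRs for entry through attL, from EF-1α into the adjoining end of the backbone and from the puromycin gene into mCherry. Take clones with either arrangement forward to your planned sequencing. I am confident the present screen would miss attL integrants, but much less sure what share of your thirty they will be.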